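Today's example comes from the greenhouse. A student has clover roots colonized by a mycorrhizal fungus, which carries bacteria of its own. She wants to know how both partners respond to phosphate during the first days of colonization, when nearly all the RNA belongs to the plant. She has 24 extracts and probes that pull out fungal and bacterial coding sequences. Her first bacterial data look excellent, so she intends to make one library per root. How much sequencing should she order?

Before ordering, she should split each extract, capturing the bacteria from total RNA libraries and the fungus from poly(A)-selected libraries.

You might expect unbaited ribosomal RNA to wash away. Yet even when bacterial reads are 90% coding, a eukaryote from the same tube can return mostly multimapping rRNA. Plan on counting 20-30% of mapped fungal reads from total RNA, and take the low end for barely colonized roots. Selecting poly(A) RNA first brings that to about half, though it loses transcripts without tails.

Now write this down: required reads equal desired coding counts divided by the product of the target-mapped fraction and the coding fraction. Suppose she wants two million counts and a quarter of her reads are fungal. At 20% coding, she needs 40 million reads before allowing for duplicates.

The evidence here is thin, and laboratories get mixed results. She should therefore pilot her least colonized root, map to all three genomes together with multimappers retained, and measure the target, coding, multimapping and rRNA fractions. Those numbers set her order.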